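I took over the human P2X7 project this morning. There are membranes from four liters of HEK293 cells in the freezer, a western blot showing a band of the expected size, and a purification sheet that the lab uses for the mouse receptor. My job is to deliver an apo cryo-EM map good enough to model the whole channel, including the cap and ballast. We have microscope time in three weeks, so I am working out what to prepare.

A map is an average over many particles, so it shows only what they hold in a consistent position. For human P2X7, whether the cytoplasmic portion shows up depends on the sterol supplied during extraction. The mouse sheet calls for 8 mM cholesteryl hemisuccinate (CHS). Following it could give me a convincing ectodomain and membrane helices with little beneath them.

I will therefore raise CHS to 17 mM and keep dodecyl maltoside (DDM) at 40 mM. My 100 mL extraction takes 2.04 g DDM and 1.03 g CHS Tris salt, and I need to leave time to sonicate the stock. I will mix for 90 minutes and spin for an hour at 186,000 × g, both at 4 °C. The mouse column buffers can stay.

Nobody has established the best concentration, so I want an early 3D classification to tell me what fraction of particles is complete. If that fraction is low and my gel shows no clipping, I will reconsider CHS before calling the tail flexible.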